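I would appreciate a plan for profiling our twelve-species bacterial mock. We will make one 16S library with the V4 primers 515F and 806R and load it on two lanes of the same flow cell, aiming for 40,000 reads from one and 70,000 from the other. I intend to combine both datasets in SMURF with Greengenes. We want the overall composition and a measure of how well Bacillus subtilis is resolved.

Pool the lanes and reconstruct once. Combining data costs some mock-community species resolution when two different 16S regions are fitted jointly and the outcome is compared with each species' better region. Both of your lanes sample the same V4 library. You have one region sequenced more deeply, so that comparison does not arise, and the unequal lane totals simply add together.

Concatenate the forward files and the reverse files in matching order. Apply your normal primer handling and quality filters, and run SMURF against Greengenes prepared for your V4 primers, entering the pooled reads as a single region.

Merge the resulting groups by species, remove species totaling less than 0.1%, and rescale the remainder to 100%. For B. subtilis, gather the candidate sequences from all its groups and convert their weights to proportions p. Calculate exp(−Σ p ln p) to get its effective number of candidates.

Report the pooled V4 composition, together with that one value and its candidate list for B. subtilis.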